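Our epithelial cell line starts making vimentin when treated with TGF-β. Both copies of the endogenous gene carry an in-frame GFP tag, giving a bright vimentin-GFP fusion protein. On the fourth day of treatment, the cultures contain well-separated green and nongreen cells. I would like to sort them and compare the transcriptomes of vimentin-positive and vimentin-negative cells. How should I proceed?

Sort on GFP as you intended. Nongreen cells make a poor comparator when a separate promoter-driven reporter trails a newly induced protein by days, leaving protein-positive cells in the negative gate. Your GFP is part of vimentin itself, so the two are made together, and fluorophore maturation is brief beside a four-day induction.

Gate on live single cells, set the threshold with identically treated untagged cells, and collect both fractions from independent cultures. Confirm vimentin in the fractions as usual, then sequence them and compare them within each culture.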